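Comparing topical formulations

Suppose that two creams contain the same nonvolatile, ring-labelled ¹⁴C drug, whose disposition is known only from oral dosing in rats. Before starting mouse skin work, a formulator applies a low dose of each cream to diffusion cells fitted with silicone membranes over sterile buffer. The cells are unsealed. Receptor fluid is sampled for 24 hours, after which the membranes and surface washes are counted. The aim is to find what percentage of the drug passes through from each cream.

Summing recovered carbon-14 understates uptake when metabolism converts some of it to CO₂ that goes uncollected. Silicone and sterile buffer have no metabolism, and this drug does not evaporate, so the ordinary calculation holds. Add the activity in the final receptor fluid to that withdrawn in earlier samples, divide by the activity applied, and report membrane and washes separately. Gas traps are unnecessary here. They will be needed for the live mice, whose exhalation after skin dosing cannot be inferred from rats or even from orally dosed mice.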